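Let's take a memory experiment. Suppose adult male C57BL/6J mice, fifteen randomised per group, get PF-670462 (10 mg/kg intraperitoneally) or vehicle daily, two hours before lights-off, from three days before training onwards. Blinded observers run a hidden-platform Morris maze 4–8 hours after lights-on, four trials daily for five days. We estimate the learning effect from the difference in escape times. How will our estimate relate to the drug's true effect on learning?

The Morris maze was developed in rats, and escape time measures learning only if the animals see the cues, swim competently and want to leave the water, with those properties similar between groups. Mice are more prone to floating and chilling, but adult C57BL/6J males are pigmented, capable swimmers that learn this task well. The question is whether treatment disturbs those conditions.

One possibility is that repeated dosing alters strength or coordination. Producing a spurious 20% difference in latency would take a roughly comparable change in swimming speed. However, dosing occurs ten hours after lights-on, assuming a 12-hour light period, so testing falls 18–22 hours after the previous injection. PF-670462 is cleared rapidly in rodents, making accumulation or acute sedation unlikely, and there is no particular reason to expect lasting motor damage from about eight doses at this level. Swim speed and path length from the same trials would readily confirm this.

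A more specific concern is that the drug inhibits casein kinase 1δ/ε and delays the circadian clock, an effect that outlasts the compound. The groups could therefore be tested at different internal times. The light cycle opposes that delay, however, and a rough shift of one or two hours would leave both groups in their rest phase during a session held 4–8 hours after lights-on. A substantial artefact would probably require a shift of many hours, carrying treated mice into their active phase, together with a strong time-of-day effect on acquisition. That combination is unlikely at this dose, particularly as swimming is itself strongly arousing.

The escape-time difference should therefore be a reasonable estimate of this regimen's true effect on spatial learning, with no large systematic bias expected in either direction. It describes the overall effect of daily evening dosing, including any effect on consolidation or through sleep, and does not by itself identify the mechanism.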